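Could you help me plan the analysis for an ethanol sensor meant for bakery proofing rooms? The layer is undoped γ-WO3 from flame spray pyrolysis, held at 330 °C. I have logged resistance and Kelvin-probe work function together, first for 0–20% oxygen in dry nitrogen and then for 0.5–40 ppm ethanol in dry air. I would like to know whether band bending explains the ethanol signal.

Most people would first turn the oxygen run into a band-bending calibration. On this material, however, resistance against work function can double back, possibly because molecularly adsorbed oxygen changes surface dipoles. Evidence is thin, so check your film: both signals must rise reversibly with oxygen, with ln R linear in work function φ. Otherwise, leave that run unfitted.

Fit the ethanol points alone to ln(R/R_air) = Δφ/(mkT), using kT = 52 meV. They can still be linear. An m near one supports depletion control, although a proportional dipole contribution could hide within it.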